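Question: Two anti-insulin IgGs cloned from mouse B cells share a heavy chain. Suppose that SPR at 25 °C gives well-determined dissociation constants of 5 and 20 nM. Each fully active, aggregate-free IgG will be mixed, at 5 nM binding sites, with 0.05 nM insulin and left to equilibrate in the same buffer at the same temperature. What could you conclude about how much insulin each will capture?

Model answer: Inactive protein could distort the concentration of sites, but both preparations are fully active. The prediction does take a modest affinity difference from an instrument and apply it elsewhere, which is risky when the molecule changes form along the way. Anti-insulin antibodies ranked as soluble IgG can, for reasons unknown, fall into a different order as B cell receptors.

That problem requires a switch to the membrane form, and none occurs here. Although the genes came from B cells, the protein being used is the same soluble IgG that was measured, under matching conditions. The SPR constants therefore apply.

Because sites greatly outnumber insulin molecules, the fraction of insulin bound is approximately the site concentration divided by the sum of that concentration and KD. The tighter antibody should capture 5/(5 + 5), or 50%, and the weaker one 5/(5 + 20), or 20%.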